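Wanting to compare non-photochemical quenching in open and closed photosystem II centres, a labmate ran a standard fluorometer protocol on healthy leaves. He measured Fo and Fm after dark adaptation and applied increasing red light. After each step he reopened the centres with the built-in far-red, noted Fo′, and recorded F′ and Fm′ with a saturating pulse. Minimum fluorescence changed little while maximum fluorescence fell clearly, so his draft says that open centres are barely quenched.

That conclusion is premature. Photochemistry keeps the change in minimum fluorescence small even when quenching is substantial, and built-in far-red can cancel much of that change by increasing the measuring-light intensity.

He needs to read an inert fluorescent material with and without far-red, leaving his settings unchanged, and check a non-fluorescent blank for offsets. If the on/off ratio differs from one, every reading made under far-red must be divided by it. All signals then need a constant photosystem I share removed, either measured or tested around 30% of Fo.

The proper comparison is between (Fo/Fo′ − 1) × Fm/Fo for open centres and Fm/Fm′ − 1 for closed ones. Omitting Fm/Fo would understate the former at least fivefold.

Before rewriting, he should plot Fm/F′ − 1 against Fm/Fm′ − 1 for individual leaves, including only points with centres almost fully and equally reopened. These paired readings are under a second apart, so the fitted slope estimates the open-to-closed ratio with little intervening relaxation. It should agree with his corrected direct comparison.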